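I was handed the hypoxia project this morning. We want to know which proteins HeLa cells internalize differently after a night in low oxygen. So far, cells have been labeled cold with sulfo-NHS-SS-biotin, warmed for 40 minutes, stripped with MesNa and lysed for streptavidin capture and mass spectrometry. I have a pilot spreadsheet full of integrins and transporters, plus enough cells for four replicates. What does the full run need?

I can't call that spreadsheet uptake yet, because the beads also catch anything on the surface that MesNa missed. HeLa residuals can be below 0.1% or around 2%, so borrowing a number won't do.

First I'll fix and permeabilize cells, stain with fluorescent streptavidin and run flow cytometry. With unstripped cells as the total, never-warmed, stripped cells give the residual r. Warmed, stripped cells minus that background give uptake f. I'll cross-check r on a nonreducing blot against dilutions of unstripped lysate.

My contaminating share is r(1 − f)/[f + r(1 − f)]. If r were 2%, a receptor with 30% uptake would be fine, but a transporter with 3% would be about 40% background. Slow proteins interest us, so that would justify masking.

After uptake, I'll work at 0–4 °C, with calcium and magnesium in the PBS:

1. I'll chill for 10 minutes, then strip three times, 10–20 minutes each in darkness, with fresh 300 mM MesNa in 50 mM Tris pH 8.6, 100 mM NaCl, 1 mM EDTA and 0.2% BSA.
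2. I'll rinse, quench in darkness with 5 mg/mL iodoacetamide for 10 minutes, and wash.
3. If warranted, I'll cover the intact cells with 25–50 µg/mL free streptavidin in PBS with 1% BSA for 30 minutes. Five washes follow, or the excess would hide my internalized biotin upon lysis.
4. I'll lyse for 20 minutes in reductant-free RIPA and spin at 18,000 × g for 10 minutes.
5. I'll dilute 1:4 in PBS with protease inhibitors, capture on streptavidin beads, wash with detergent and high salt, and elute with 150 mM MesNa in PBS with 0.1% Triton X-100.

The block has little independent backing, so I'll titrate until never-warmed cells resemble unlabeled ones without dimming the warmed cells' interiors.

Each oxygen condition gets an identically processed, never-warmed control, subtracted peptide by peptide before ratios. Anything near it stays doubtful. I also need both surface pools, since hypoxia could simply put more transporter there.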